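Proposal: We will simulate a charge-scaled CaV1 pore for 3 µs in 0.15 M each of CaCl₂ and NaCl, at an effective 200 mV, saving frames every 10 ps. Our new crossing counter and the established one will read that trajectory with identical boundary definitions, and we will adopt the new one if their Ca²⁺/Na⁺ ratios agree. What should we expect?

Review: A ratio gathered under heavy forcing gives me pause, because the force can favour one competitor. This pore's calcium preference, about 35-fold at 100 mV, essentially disappears at 200 mV, probably because calcium no longer bars sodium effectively. Physiological estimates therefore need about 100 mV or less, and comparisons need matching effective voltages.

To mislead, however, the distorted ratio must be carried over to other conditions. Yours is compared only with another count of the very same events, so whatever the field does, both programs see it.

Go ahead at 200 mV. Expect a ratio near one, and identical totals for each ion if the new counter is correct. Any disagreement lies in the software.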